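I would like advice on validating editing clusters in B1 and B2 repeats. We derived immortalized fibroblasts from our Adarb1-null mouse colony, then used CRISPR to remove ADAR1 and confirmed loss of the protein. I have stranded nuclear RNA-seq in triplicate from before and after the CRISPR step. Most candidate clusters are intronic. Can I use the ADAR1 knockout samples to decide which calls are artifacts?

The standard approach treats whatever survives ADAR1 loss as artifact, and its flaw is that ADAR2, where present, can go on editing intronic repeats. Your fibroblasts are Adarb1-null and so have no ADAR2. Removing ADAR1 made them a double knockout, and you can go ahead.

Pool the starting cells' replicates, merge same-type mismatch regions within 100 nucleotides, and begin with a five-site minimum. Assess lone sites separately. Carry C-to-T and G-to-A along as noise controls for tuning cutoffs.

In both lines, work out G/(A+G) over each cluster's reference adenosines, leaving out regions with weak coverage. Keep clusters whose value drops by 85% or more after CRISPR. Those that hold steady are artifacts, and partial drops remain ambiguous. The editing you keep belongs to ADAR1.

Knockout backgrounds have not looked alike in every lab, so confirm yours by running discovery on the CRISPR samples alone. You should see no surplus of A-to-G clusters over the control transitions.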